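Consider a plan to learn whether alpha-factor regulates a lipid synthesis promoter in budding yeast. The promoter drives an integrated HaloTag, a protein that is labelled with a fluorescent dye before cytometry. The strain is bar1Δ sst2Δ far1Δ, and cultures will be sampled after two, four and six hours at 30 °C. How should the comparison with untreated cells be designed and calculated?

The promoter is being observed at one remove, through protein that cells must build and hold while their physiology is redirected. Whenever a treatment alters those intervening steps, the change is easily assigned to the wrong process. Pharmacologists meet this with the proteasome inhibitor MG132: lengthy, high-dose exposure can lower an introduced protein that it was expected to preserve, because the transcript declines for reasons still unknown.

For pheromone, the known shift is upward. Sensitized yeast gain about three- to fourfold in GFP or displayed protein per cell, regardless of promoter and even without Far1. The gain follows dose and requires Ste12, just as specific induction does. HaloTag should be suspected of the same behaviour, which could get a lipid gene wrongly assigned to the mating response.

To find out, put HaloTag under the PGK1 and TDH3 promoters at the same locus. Treat and label these strains, and a tag-free one, at every time point. Using gates that retain shmoos, subtract matched background and divide fluorescence by linear side scatter. Constitutive fold changes should come close to one; otherwise, scatter has not captured the boost. Cross-check by dividing the test strain's raw fold change by the controls', and confirm any clear departure from one with mRNA.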